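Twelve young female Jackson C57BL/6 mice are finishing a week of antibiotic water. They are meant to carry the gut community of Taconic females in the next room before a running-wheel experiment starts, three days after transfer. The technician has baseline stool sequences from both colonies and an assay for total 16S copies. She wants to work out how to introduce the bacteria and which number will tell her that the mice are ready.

Write total load as T = D + N, the donor-derived bacteria plus the native ones. Survivors regrow within days, so T can recover while D remains zero. Therefore, count donor-specific and native variants separately.

Next, D must become donor-like in composition within three days. That takes roughly a week after faecal or caecal gavage, but roughly a day with co-housing. Therefore, cage each recipient with one Taconic female.

Finally, swapping colonies changes both D and N, so successful gavage may fail in reverse despite antibiotics. Pilot each direction, without assuming that co-housing removes the asymmetry.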